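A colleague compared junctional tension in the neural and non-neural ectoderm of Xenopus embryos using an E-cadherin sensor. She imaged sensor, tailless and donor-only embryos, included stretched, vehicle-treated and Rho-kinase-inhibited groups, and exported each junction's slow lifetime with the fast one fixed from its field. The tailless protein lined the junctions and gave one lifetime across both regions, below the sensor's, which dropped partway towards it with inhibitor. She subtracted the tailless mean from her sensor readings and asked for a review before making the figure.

A hasty subtraction would give tension the wrong sign if the control had a longer lifetime than the sensor. That can happen with the nuclear envelope sensors nesprin-2G and NEMP1 in mouse embryos, although the evidence is from a single laboratory and the mechanism is unsettled. Here the control behaves as an unloaded reference should. It lies at the junctions and supplies a steady, lower value that the relaxed sensor approaches. This is the usual ordering, and her subtraction is appropriate. The partial response is no objection, since inhibition may well be incomplete.

Her exported lifetimes can also stand. The fast component in tissue is probably autofluorescence, and she has already estimated it from the whole field and kept it out of the reported value.

She can finish in the ordinary way.

1. Average the junctional lifetimes within each region of each embryo, so that embryos are the replicates.
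2. Subtract the tailless mean from each sensor mean, using Δτ = τ(sensor) − τ(tailless). Carry the uncertainty of both means into the interval for Δτ. A larger value indicates more tension on E-cadherin.
3. Compare neural with non-neural ectoderm, pairing regions from the same embryo. The common baseline cancels in this contrast.
4. Plot the inhibitor and vehicle groups alongside, and show both mean and variance for the stretched group.
5. Show the donor-only mean, which should be the longest. If efficiencies are wanted, calculate E = 1 − τ(sensor)/τ(donor-only), since that construct supplies zero FRET.
6. Label the axis as lifetime above the tailless baseline, and describe any regional difference as relative tension, because these measurements include no piconewton calibration.

No additional control or correction is needed, and she can go ahead with the figure.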